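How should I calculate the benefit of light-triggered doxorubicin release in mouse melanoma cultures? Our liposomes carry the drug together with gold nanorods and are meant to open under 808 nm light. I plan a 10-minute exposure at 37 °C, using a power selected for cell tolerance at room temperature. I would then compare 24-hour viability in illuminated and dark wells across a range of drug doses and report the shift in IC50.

The natural first move is to divide the dark IC50 by the illuminated IC50 and call that the benefit of release. That ratio can mislead you if the beam itself kills cells. For some mouse melanoma cultures, a power tolerated at room temperature is damaging at 37 °C with no carrier present. Finding just 2 °C or so of warming on the bench does not exclude this.

Before making dose curves, put liposome-free cells in your final heated arrangement. For a continuous beam beneath a 96-well plate, cover 0.5–2.5 W for 10 minutes each. Measure viability after 24 hours against dark wells handled identically, and select a power below the first fall. Then check that your liposomes still release drug at that setting.

Next, collect light and dark curves for the loaded liposomes, drug-free nanorod liposomes and free drug. The drug-free carrier reveals killing from particle heating, and every experiment also needs wells given only the laser.

Report the IC50 shift alongside those controls, using only curves collected at the power chosen at 37 °C.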